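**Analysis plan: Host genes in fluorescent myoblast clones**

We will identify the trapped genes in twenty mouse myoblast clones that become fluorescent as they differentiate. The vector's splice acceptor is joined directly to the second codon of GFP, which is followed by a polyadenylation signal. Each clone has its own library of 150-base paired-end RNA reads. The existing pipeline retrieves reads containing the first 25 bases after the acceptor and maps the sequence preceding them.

We will use the pipeline unchanged. A query taken from beside the designed acceptor can fail when an IRES or long linker precedes the reporter, because cryptic splicing can discard that region while preserving fluorescence. This vector has no such intervening region. The bases following its acceptor already belong to the GFP coding sequence, so they are an appropriate query.

After confirming that the query has no match in the mouse genome, we will search both read orientations and retain pairs whose mate aligns to GFP. We will remove the vector portion, align the upstream sequence, and tabulate uniquely mapped junction reads for each clone. Fragments too short to place uniquely will remain unassigned.

A gene assignment will require the host segment to end at a splice donor. We will allow unannotated exons and record whether the host reading frame continues into GFP, which lacks its own start codon. Finally, genomic PCR across the vector boundary will test whether each insertion lies downstream of the assigned exon and in the same transcriptional orientation.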